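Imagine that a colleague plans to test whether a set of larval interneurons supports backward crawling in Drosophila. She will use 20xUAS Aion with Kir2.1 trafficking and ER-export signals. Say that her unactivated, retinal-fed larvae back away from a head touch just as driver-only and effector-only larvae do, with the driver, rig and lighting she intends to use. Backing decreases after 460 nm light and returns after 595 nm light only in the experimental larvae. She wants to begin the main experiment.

Question 1. When can a comparison before and after opening Aion mislead?

It misleads when behavior is already abnormal before the channel is deliberately opened. This happens with 20xUAS Aion carrying these signals in larval A08n neurons, where the response to nociceptor stimulation starts out impaired and blue light still inhibits it. That is why new Aion constructs with these signals should start at 5xUAS.

Question 2. Which fact settles whether her experiment has that problem?

Her unactivated, retinal-fed larvae match both genetic controls in the very assay she will use. Their starting behavior is therefore a valid reference, whatever causes the deficit in other circumstances. She has no baseline difference to investigate and nothing to correct by lowering expression.

Question 3. What should she do next, and how should she read her measurements?

Her line already combines a normal baseline with inhibition and recovery, so it needs no rebuilding or additional check. She should keep the 20xUAS line, run the experiment as planned, and read the reversible decrease as evidence that these neurons contribute to backward crawling.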